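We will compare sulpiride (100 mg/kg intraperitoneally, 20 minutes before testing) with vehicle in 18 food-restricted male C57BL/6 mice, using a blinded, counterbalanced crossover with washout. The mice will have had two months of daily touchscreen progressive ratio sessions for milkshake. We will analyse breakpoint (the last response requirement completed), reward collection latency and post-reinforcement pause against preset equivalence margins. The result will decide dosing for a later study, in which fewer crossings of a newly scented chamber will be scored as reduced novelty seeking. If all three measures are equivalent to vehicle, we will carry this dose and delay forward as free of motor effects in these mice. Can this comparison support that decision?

A dose free of motor effects should leave breakpoint, collection latency and post-reinforcement pause unchanged. The decision depends on whether a dose that reduces chamber crossings through motor effects could leave them unchanged too.

Imprecision is an unlikely explanation, because noisy data would tend to fail suitably narrow equivalence margins. Blinding, counterbalancing and washout address bias, order and carryover. Breakpoint alone mixes motivation with motor capacity, but the two timing measures should expose gross slowing. Equivalence would therefore credibly show that the mice can still perform this task.

The remaining issue is the kind of movement being tested. After two months of daily sessions, touching the screen and collecting milkshake are highly practised actions, prompted by cues and driven by hunger. Such actions can become less dependent on dopamine with extended training, and strong cues can elicit prompt movement in animals whose spontaneous activity is reduced. Crossing a chamber is self-initiated, earns no food and is sensitive to D2 receptor blockade. Sulpiride could thus spare all three measures while reducing general locomotion. Collection latency does not resolve this, since it times a short, cued approach within the same rehearsed routine. The three measures share one blind spot, and using the same mice later would not remove it, because the protection would belong to the trained behaviour.

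Whether this dose actually reduces locomotion remains unmeasured. If it does, the later study would record fewer crossings and misread them as reduced novelty seeking.

The comparison therefore cannot establish that the dose is free of motor effects. Before it is carried forward, sulpiride and vehicle should be compared on spontaneous crossings in a familiar, unscented chamber, using the planned dose, delay, feeding state and test duration. Familiarisation should be brief enough that vehicle-treated mice still cross often, leaving room to detect a decrease. Equivalence on that measure would justify using the dose in the novelty study.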